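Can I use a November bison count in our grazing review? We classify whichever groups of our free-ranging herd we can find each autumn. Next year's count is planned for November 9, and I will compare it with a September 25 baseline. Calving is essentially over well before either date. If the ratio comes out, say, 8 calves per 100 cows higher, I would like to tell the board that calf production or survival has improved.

Move the count to September 25, or work out what those 45 days could contribute before telling the board anything.

A later count sounds conservative, since calves have had longer to die. Yet in Newfoundland caribou during population growth, later autumn surveys give higher ratios, averaging roughly 10 extra calves per 100 cows per month. There is little or no effect during that population's subsequent decline. If the rise comes from mothers being slow to join visible groups, and if bison mothers do likewise, your counts could be affected too.

Should November be unavoidable, proceed as follows.

1. Gather your past ratios and dates. Regress ratio on day of year with a linear year trend, adding a herd term if you have several herds. Fit growing and declining periods separately.

2. Take both 95% confidence limits of the relevant daily slope and multiply each by 45. Do this even if the slope is nonsignificant, since a wide interval can include both zero and a large effect. If either product could account for your increase, the increase is unestablished.

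3. To present both counts on one date, choose a reference day within your sampled dates and calculate: adjusted ratio = observed ratio − daily slope × (survey day − reference day). That single figure may be no closer to the truth, so repeat it at both limits and include sampling error in the comparison.

4. If you lack usable records, try two rough suppositions, with 60 days adding either 3 or about 20 calves per 100 cows. For your gap, these scale to about 2 and 15.

Your hoped-for gain of 8 falls inside that range. Unless your own records narrow it enough, leave the claim of improvement out of the review and book the following count for September 25.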